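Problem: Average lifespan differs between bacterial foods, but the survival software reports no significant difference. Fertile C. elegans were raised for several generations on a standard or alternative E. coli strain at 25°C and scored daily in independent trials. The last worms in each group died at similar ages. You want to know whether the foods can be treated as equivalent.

Likely cause: The software probably ran a logrank test. Diet at 25°C mostly affects deaths before roughly day 10 of adulthood, and later convergence can mask a mean difference approaching two days.

Remedy: Withhold any claim of equivalence, because neither that p-value nor a single hazard ratio bounds the lifespan effect. Estimate the Kaplan-Meier mean difference with its confidence interval, and note each group's age at 75% mortality.

Then apply the early-weighted generalized Wilcoxon test to each food-control pair, adjusting for multiple comparisons:

`survdiff(Surv(day, dead) ~ food + strata(trial), data = pair, rho = 1)`

Label this R analysis post hoc and keep the logrank result beside it. Confirm the finding in a fresh trial with Wilcoxon declared primary beforehand.

Check: Graph trial-averaged daily mortality, −ln(1 − deaths/number at risk), against age on a log scale. Look for early separation that disappears later and recurs between trials. Parallel lines or late separation favor logrank for future work.

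Caution: Support for this pattern is limited. Pilot the timing for other temperatures, sterile animals or diets started in adulthood.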